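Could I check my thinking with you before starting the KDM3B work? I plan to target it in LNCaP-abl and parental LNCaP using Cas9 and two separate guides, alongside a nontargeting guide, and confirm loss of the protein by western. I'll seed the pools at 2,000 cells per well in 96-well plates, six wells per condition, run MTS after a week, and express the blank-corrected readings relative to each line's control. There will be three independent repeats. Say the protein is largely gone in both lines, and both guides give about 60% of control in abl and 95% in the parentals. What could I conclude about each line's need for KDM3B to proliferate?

My first thought is about what else could lower the abl signal. Cas9 cutting can itself slow growth, and a nontargeting guide doesn't control for that. But to explain this result, cutting would have to cost abl 40% while costing its closely related parent almost nothing. That would take something like a large abl-specific amplification of the locus or a much stronger damage response, which seems unlikely. Two guides agreeing also makes off-target editing a poor explanation.

Next I wonder whether the parentals simply grow too slowly to reveal a defect. I'd expect roughly three doublings in a week from this sparse seeding. If abl managed three or four, a reading of 60% would mean about a 20–25% lower growth rate, and the same slowing would bring the parentals to around 60–70%. They would have to be almost stationary, or saturating the assay, to read 95%.

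I also remember that MTS measures reducing activity, so some of the drop could reflect less metabolism per cell. Fewer viable cells is the likelier reading, and a cell count would confirm it.

I would conclude that abl needs KDM3B for full growth, whereas parental LNCaP shows little or no need for it over a week under these culture conditions. The abl dependence appears partial, although cells retaining functional protein in the pools may make it look smaller than it is. I couldn't say from this assay whether the deficit comes from slower division or more death.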